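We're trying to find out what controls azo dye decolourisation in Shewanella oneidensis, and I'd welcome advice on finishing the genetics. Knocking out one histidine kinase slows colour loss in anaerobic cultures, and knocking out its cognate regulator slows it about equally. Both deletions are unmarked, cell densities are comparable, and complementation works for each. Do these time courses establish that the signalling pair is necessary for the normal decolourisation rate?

They establish that removing either gene slows the reaction. Cells missing both could still decolourise normally, because the protein remaining in each knockout might be causing the slowdown. Complementation gives that protein its partner back, so it would succeed either way.

1. Delete the second gene in one knockout, in frame and without a marker.
2. Reintroduce both genes into this double mutant at roughly native expression. Assay it alongside your complemented singles and empty-vector versions of the wild type and all three mutants.
3. Calculate rates per unit biomass, with confidence intervals for the double's difference from the wild type and each single.
4. Call the pair necessary if the double is slow and restoring both genes rescues it. Call it dispensable under these conditions if the interval against the wild type excludes a slowdown you defined beforehand as meaningful.
5. If the double is normal, express each gene alone in it. A returning slowdown points to the unpartnered protein. Check partner and nearby gene expression as well, since the evidence for this mechanism is limited and construction effects can mimic it.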